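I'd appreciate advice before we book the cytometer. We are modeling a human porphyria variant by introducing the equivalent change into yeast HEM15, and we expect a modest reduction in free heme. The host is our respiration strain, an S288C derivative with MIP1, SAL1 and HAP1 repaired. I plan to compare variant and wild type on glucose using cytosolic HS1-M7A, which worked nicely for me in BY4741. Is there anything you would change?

I would plan around HS1. M7A worked in BY4741 because defective HAP1 raises free heme. Repairing that gene lowers the pool without causing deficiency, so M7A may start nearly empty and make a damaging variant look harmless. HS1 should have room to fall, as it sits near 70% in Hap1-functional W303.

That figure is only a rough guide. Calibrate both sensors in your host against heme-depleted and permeabilized, hemin-saturated cells, read untreated wild type, and use whichever has downward range most clearly exceeding replicate noise. Calibrate the variant too before comparing occupancies.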